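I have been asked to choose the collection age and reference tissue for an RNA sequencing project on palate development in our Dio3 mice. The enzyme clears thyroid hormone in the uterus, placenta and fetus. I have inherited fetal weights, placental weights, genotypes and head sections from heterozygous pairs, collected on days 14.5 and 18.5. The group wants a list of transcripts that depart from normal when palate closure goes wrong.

Most people would pick the age with the largest gap between nulls and wild-type littermates, then sequence both. But those littermates developed in a mutant mother beside mutant fetuses, and may themselves be delayed or malformed. Any expression change they share with nulls would vanish from my list. I need to establish normal first.

1. Above all, I will run wild-type × wild-type matings alongside fresh intercrosses for both ages, using breeders from our colony matched for age and parity.

2. I will keep four groups: nulls, heterozygotes, wild-type littermates and offspring of wild-type parents. The last two must never be pooled. Dio3 is imprinted, so I will report heterozygotes as a mixture of parental origins.

3. I will calculate null minus wild-type littermate for the fetal genotype effect, and wild-type littermate minus offspring of wild-type parents for the shared effect. Their sum is the full departure from normal.

4. Because effects can reverse, each age gets its own model, with cross, genotype, sex, litter size and a random litter effect. Dams are the replicates between crosses, so pilot variance between litters will set my numbers.

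5. I will score all palates blind and plot defects against weight. An open palate in a small fetus may just be late, so I will check whether openings persist near term.

6. If the wild-type groups agree within a narrow confidence interval, littermates suffice for that outcome. Otherwise, I will review mating times and litter sizes and report both baselines. Matching weights would not establish matching expression, so both groups get sequenced.

7. If we need to locate a shared effect, I will add reciprocal heterozygote × wild-type crosses or embryo transfer. My two crosses cannot separate maternal, paternal and sibling influences.

The evidence covers one gene on one background, and altered hormone exposure of littermates remains a hypothesis. I will choose the age after seeing our own contrasts.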